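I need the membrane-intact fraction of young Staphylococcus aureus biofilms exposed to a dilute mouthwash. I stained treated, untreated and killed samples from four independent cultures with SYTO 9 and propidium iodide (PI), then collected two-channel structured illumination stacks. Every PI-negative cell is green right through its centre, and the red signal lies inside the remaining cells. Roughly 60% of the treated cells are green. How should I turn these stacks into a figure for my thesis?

An ordinary green and red count will work here.

That count can mislead when damaged cells apparently lose their nucleic acids but keep SYTO 9 at their perimeter, where PI does not replace it. Widefield imaging blurs those rings into dots, making the green fraction only an upper limit on survival and the red fraction a lower limit on damage. Your stacks already resolve the interiors, and every PI-negative cell is filled. You have no hollow cells to reassign. Since the red signal is internal, extracellular staining is not pulling the count the other way either.

1. Select fields by a fixed rule, and include the full biofilm depth so that you do not favour the most exposed layer.
2. Set thresholds for each channel using the untreated and killed samples, then apply them consistently.
3. Segment individual cells, splitting clusters and counting each cell once across slices. Compare a few fields with a manual count.
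4. Score green cells without PI as intact. Score any cell with a red interior as damaged, even if it also carries some green.
5. Divide intact cells by intact plus damaged cells for each culture. Your treated value of roughly 60% needs no correction.
6. Plot the four culture values for each condition, with their mean and spread. Use cultures as the replicates, and show representative images of both channels alongside.
7. Label the axis "membrane-intact cells (% of imaged cells)". Add colony counts if you also want to claim survival, since intact cells may be unable to grow.

Reports of green rings are qualitative and differ between labs, so look at the cell centres again whenever you change strain, treatment or dye concentration. For this experiment, you have already made that check and can start counting.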